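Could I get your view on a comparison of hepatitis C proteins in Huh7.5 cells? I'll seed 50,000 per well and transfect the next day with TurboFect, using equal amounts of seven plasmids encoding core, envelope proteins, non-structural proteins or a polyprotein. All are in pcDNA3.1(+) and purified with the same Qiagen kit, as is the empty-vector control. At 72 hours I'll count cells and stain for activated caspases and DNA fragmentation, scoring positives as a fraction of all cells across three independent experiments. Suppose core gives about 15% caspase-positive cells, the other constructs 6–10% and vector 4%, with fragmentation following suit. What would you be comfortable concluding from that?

Subtracting the 4% vector background leaves an excess of about 11 percentage points for core and 2–6 for the other constructs. Because all cells are scored, each excess depends on both the fraction transfected and the response of those cells.

Unequal delivery is therefore worth sizing up. To explain core's lead alone, its plasmid would have to reach nearly twice as many cells as the runner-up and more than five times as many as the weakest construct. The backbone, promoter, purification, DNA mass and reagent are shared, and plasmids carrying individual HCV proteins would be roughly 6–8 kb. Modest differences are likely and could reorder the 6–10% group, but a consistent twofold or greater advantage over all of them is unlikely. The polyprotein is the exception: if full length, its plasmid would be roughly 14–15 kb, supplying under half as many copies and probably entering cells less efficiently. Its lower score should not be read as evidence that the other viral proteins restrain core.

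Apoptotic cells can also detach before staining, so a construct that kills early could look mild at 72 hours. To displace core, however, it would have to remove enough cells to hide its effect in both assays, and substantial early killing should show up in the planned cell counts. Nothing in the supposed result points that way.

The reasonable conclusion is that the core construct induces apoptosis in Huh7.5 cells and has the largest effect of those tested at 72 hours, raising caspase positivity nearly fourfold over vector, with DNA fragmentation supporting that reading. The others show smaller increases, roughly 1.5- to 2.5-fold, and should not be ranked finely. These figures describe cultures given equal masses of DNA. A further claim about potency per expressing cell, particularly for the polyprotein, would need co-staining for the viral proteins.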